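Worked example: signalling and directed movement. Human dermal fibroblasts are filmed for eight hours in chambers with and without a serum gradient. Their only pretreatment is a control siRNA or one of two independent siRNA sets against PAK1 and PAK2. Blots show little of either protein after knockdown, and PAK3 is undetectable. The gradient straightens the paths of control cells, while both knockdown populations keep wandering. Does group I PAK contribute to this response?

Begin by asking what the treatment leaves in the cell. In fibroblasts, drug-inhibited or kinase-dead PAK appears to accumulate as a scaffold and drive excess PI3K signalling, which may drown out a gradient. Experiments using those tools need phospho-AKT measurements, cortactin ring counts and PI3K co-inhibition. Laboratories differ on this effect, so check it in your own cells whenever you use such reagents.

Here the protein has been removed, so no pool of inhibited PAK exists to accumulate. The ordinary knockdown analysis applies.

1. Divide each cell's net displacement by its path length, using tracks of equal duration.
2. For each siRNA, subtract mean persistence without the gradient from mean persistence with it.
3. Compare these responses with the control across independent transfections.
4. Examine viability, speed and gradient alignment separately.

A reproducible loss with both sets supports a role for PAK, and restoring the response with siRNA-resistant wild-type PAK would strengthen the case. State the conclusion in terms of PAK protein, because depletion removes its binding and catalytic functions together.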